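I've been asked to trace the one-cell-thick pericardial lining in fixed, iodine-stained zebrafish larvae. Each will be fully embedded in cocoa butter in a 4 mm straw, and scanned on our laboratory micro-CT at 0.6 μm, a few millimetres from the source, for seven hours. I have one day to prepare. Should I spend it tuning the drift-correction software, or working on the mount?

Most people would ask about drying, but a larva enclosed in butter is protected from that. What catches my attention is that something very soft will spend hours beside working equipment that gives off heat.

An instrument that warms its subject can change it during the measurement. If the object merely shifts as a whole, the images can be realigned afterwards. If its parts sag by different amounts, each image records a different shape, and no alignment will reconcile them. Letting things settle first doesn't stop the heat arriving, either.

Here the source would supply the warmth, and the lining is the part most likely to give. It could come out faint or collapsed against the heart, and I would record gaps in a sheet that was intact. Such layers can blur and deform in submicron scans of chick embryos, probably through radiant heating. In zebrafish that is only a suspicion, but it's enough to make me give the day to the mount.

I'll wrap the straw in a few snug layers of reflective Mylar, which turns back radiant heat while absorbing few X-rays. I'll cover the larva's position, fasten the film outside the field of view, and check clearance through a full turn. The butter can stay, since it looks smooth at this resolution despite being crystalline. Then I'll scan a spare larva wrapped and unwrapped, in that order because damage may persist. If shielding helps, the wrapped lining should be sharper and more continuous.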